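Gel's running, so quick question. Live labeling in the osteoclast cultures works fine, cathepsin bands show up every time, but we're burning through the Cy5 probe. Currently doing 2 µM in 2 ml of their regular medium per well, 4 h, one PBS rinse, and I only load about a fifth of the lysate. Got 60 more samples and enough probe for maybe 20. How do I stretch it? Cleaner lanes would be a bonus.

Scale down the wells, since you're discarding most of what you label. Assuming you're using 6-well plates, switch to 24-well plates with 400 µl at the same 2 µM and load the whole lysate. That's about the same number of cells per lane for a fifth of the probe, enough for roughly 100 samples. Lyse in 25 to 30 µl, and check that the osteoclasts differentiate as well in the smaller wells.

- If they're already plated, use 1 ml at 1 µM and rock occasionally. That covers about 80 samples, but compare one well with your usual conditions first.
- For cleaner lanes, try 1 to 2 hours in serum-free medium, keeping M-CSF and RANKL. Albumin can bind unquenched Cy5 probes independently of the warhead, giving a strong band near 66 kDa that survives SDS-PAGE (leave it out of any quantification). Removing serum should reduce that band and may let you reach 0.5 µM, but test one well first. Use 1% serum if the cells suffer.
- Rinse gently three times to remove serum proteins, and run the dye front off before scanning to lose the free probe.

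If you don't need activity measured in intact cells, labeling 20 µl of lysate at 1 µM (pH 5.5, with DTT, 30 minutes at 37 °C) uses 200 times less probe. Whichever you choose, keep it the same for all 60.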